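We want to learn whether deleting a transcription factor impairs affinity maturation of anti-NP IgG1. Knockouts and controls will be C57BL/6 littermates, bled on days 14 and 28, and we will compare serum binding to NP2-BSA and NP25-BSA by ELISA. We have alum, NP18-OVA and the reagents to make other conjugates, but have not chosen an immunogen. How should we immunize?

Many people would worry that anti-NP responses vary between mouse strains, but your C57BL/6 littermates take care of that.

I paused instead over the strength of your stock antigen, since an input that drives a readout to its maximum can conceal differences between groups. With eighteen NP per OVA, NP-specific cells all but exclude OVA-specific ones from germinal centers. A gene that restrains dominance can then be deleted with no visible effect.

That problem arises when you measure the balance between specificities. You are measuring improvement within the NP response, where clones still differ in affinity and undergo selection, and dense conjugates remain suitable for that.

Give 100 µg of your NP18-OVA intraperitoneally, mixed 1:1 with alum. At each bleed, divide the IgG1 titer on NP2-BSA by that on NP25-BSA, and compare the rise between genotypes.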